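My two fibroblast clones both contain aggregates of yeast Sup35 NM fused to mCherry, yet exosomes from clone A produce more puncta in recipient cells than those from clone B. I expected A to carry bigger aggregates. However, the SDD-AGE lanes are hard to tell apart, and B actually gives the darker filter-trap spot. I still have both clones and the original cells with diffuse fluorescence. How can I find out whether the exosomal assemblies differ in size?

Neither assay tells you much about small oligomers. They pass through the trap, and SDD-AGE either dissolves them or separates them badly. You need to link their subunits before lysis.

Prepare exosomes in PBS from A, B, and the diffuse cells, adjusted to the same NM content. Add 5 µL of freshly diluted 0.015% glutaraldehyde to 10 µL of each, making 0.005%. Allow 15 minutes at 37°C, then quench using 1 µL of 1 M Tris-HCl, pH 8. Only now add SDS sample buffer. Run a 4–12% gel and blot everything, including the top.

Read the diffuse cells' exosome lane first. It may show a smear, possibly from tight packing, even though identically treated lysate shows none. Against that background, look for discrete bands in A and B, and compare their share of the signal across harvests. A band at three times the fusion's apparent mass suggests a trimer, although binding partners can shift it.

Bands that persist when you sonicate before fixing argue against a packing artifact. Count vesicles too, because A may simply release more.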